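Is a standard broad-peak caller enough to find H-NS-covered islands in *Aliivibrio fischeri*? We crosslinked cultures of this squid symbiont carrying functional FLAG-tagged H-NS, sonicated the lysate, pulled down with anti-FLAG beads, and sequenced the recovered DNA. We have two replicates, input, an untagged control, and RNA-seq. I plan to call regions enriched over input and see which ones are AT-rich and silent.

Yes, that is enough. Depleted regions become silencer candidates in assays such as IPOD-HR, where the signal depends on recovery at a phenol-chloroform interphase and some protein-DNA complexes are underrepresented there. You selected DNA with an antibody against tagged H-NS, so binding should appear as enrichment, even in a *Vibrio* relative. Call broad peaks against input, discard those also found in the untagged control, and keep the ones both replicates support. Then compare them with AT content, mobile elements, and expression, just as you planned.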